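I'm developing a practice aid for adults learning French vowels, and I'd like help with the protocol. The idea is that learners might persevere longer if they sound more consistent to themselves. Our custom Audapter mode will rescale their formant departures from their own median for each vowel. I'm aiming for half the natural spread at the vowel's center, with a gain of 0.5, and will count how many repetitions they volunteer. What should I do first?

Start by finding out what dose your learners will receive. With this mode, even a gain of 0 leaves around half the measured mid-vowel deviation, probably through errors added in real-time tracking and filtering. You therefore can't take 0.5 to mean half, however well the mode magnifies.

Have a few learners record a baseline, then speak at gains 1 and 0 while you capture both microphone and headphone signals. Extract F1 and F2 offline from 40–60% of each vowel. Convert them to cents with 1200 × log2(F / baseline median), separately for each learner and vowel. Square the two values, add them and take the square root to get a distance per repetition. Then divide each learner's mean heard distance by their mean produced distance.

Keep calculating this ratio in the main study, report it with the gain, and decide now to exclude learners who score 1 or above under attenuation. If your pilot averages near a half, try a gain close to 0. Raise it only if the average is clearly lower, and confirm the ratio at the setting you adopt.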